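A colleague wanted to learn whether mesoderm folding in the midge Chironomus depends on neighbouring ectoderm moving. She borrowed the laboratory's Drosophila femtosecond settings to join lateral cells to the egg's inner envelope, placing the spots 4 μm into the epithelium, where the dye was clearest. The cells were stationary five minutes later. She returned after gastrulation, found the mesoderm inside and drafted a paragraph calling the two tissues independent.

The conclusion needs evidence that the restraint lasted, and the chosen depth makes that doubtful. In Drosophila, focusing 2–5 μm beneath the tissue surface yields a temporary anchor, which opposes movement initially and then gives way. Lasting attachment comes from focusing at the junction of epithelium and vitelline membrane. Her mesoderm may have folded after the ectoderm was freed. The five-minute inspection cannot exclude this, because cells that are not yet being pulled remain still however weak the bond.

She should first film untreated midges to learn when the lateral tissue moves. She should then repeat the treatment with the spots on the junction itself, tracking its curve, and image continuously through folding. Kymographs across each row will reveal any renewed movement, and frames after that point must not be described as constrained. Unwanted detachment calls for correcting the focus first.

Even in Drosophila, the depth rule is practical know-how without quantified reliability. For midges, she must recalibrate depth, power and exposure, and confirm attachment in each specimen.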